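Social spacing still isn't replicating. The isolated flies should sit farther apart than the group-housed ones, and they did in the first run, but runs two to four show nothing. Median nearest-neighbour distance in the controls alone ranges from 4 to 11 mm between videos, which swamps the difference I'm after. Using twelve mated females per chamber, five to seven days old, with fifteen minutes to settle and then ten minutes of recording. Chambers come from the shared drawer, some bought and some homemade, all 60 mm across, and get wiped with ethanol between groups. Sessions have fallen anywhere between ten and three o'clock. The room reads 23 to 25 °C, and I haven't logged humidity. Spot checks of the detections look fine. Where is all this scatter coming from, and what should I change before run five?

I'd suspect the mixed chambers first. Equal diameter doesn't mean equal depth, wall shape or surface, and these determine whether flies share one floor or scatter over the walls and ceiling. Even a 2 mm rather than 3 mm ceiling can leave flies room to walk yet reduce how many others they interact with. Time of day comes next, since your sessions span different activity levels. Residual ethanol or fly odour and changing humidity follow.

Before run five, measure each chamber's internal height with calipers. Plot each control video's median against start time, run, and chamber type and height, if you can identify the chamber from the footage. Check spacing at the edge and centre separately, since whole-chamber values can hide a height effect. Also compare the first and last few minutes. If spacing is still drifting, fifteen minutes isn't enough to settle.

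Then reserve one matched, numbered set of chambers, all 3 mm deep inside. Wash with unscented detergent, rinse well and dry overnight, with enough chambers to avoid reuse within a session. Record in a fixed two-hour window relative to lights on, load without anaesthesia, allow thirty minutes to settle and log humidity, aiming for 50 to 60%. Run isolated and group-housed flies side by side, swapping positions, and make sure both were mated the same way.

Try six to eight control groups first, and use their spread to size the experiment, counting each chamber as one replicate. Expect to need fifteen or more per treatment, since twelve flies give a noisy median. If the controls tighten and the difference stays absent, run one was probably a chance result.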